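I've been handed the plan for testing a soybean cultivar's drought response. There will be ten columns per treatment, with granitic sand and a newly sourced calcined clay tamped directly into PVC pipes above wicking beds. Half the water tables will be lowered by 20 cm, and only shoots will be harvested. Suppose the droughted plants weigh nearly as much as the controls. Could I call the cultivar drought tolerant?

That claim rests on the controls showing what the plant can do when nothing is wrong. Anything in the shared apparatus that restricts growth lowers that benchmark. A small gap might then mean that both groups did badly, and more replicates would only make the misleading gap more precise.

I have a definite reason to fear this. In exactly this kind of column, soybean grows stunted and shallow-rooted without a liner. The cause is unknown and I can't put a size on it, so I can't correct for it afterwards. Nor do I know that it would affect both treatments equally. If it held the controls back more, I would be reporting tolerance that isn't there. The new clay adds another doubt, since good wicking doesn't exclude leaf necrosis or early death.

So I couldn't make the claim from this design, and I'll change it before sowing. Every rooting pipe gets a polyethylene sleeve, shoot-only harvest or not, with the bottom open so the mix rests on the mesh. The border pipes get them too. First I'll take some plants to maturity in lined columns of the new clay, and replace it if they spot or die. At the real harvest, I'll check rooting depth in a few controls before interpreting any difference.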